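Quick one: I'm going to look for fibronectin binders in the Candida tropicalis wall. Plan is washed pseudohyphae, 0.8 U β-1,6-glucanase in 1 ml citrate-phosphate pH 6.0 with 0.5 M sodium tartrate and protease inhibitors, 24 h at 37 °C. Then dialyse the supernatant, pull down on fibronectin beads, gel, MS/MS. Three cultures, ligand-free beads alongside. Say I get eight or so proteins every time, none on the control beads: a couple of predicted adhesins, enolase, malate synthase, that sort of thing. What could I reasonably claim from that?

Let's start with what this extraction relies on. It comes from work on Saccharomyces and Candida albicans, where many wall proteins are tethered through β-1,6-glucan to a load-bearing network of β-1,3-glucan and chitin. C. tropicalis shares that architecture, including in its pseudohyphae, so we should release those proteins along with some loosely trapped ones.

Could 24 hours of digestion rupture the cells and give us enolase and malate synthase from inside? Ligand-free beads would not reveal that, since a leaked protein could still bind fibronectin. But our enzyme largely spares the load-bearing network, unlike the β-1,3-glucanases used to make protoplasts, and 0.5 M sodium tartrate provides substantial osmotic support. Wholesale lysis is therefore unlikely. A few dead cells could contribute some abundant enzymes, but enolase is a well-established Candida surface protein, so finding it is no sign of failure. Propidium iodide staining before and after digestion would size any leakage cheaply.

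We should also ask whether every protein touches fibronectin itself. Some could ride along on a partner or a shared glucan fragment. Cutting the β-1,6 tethers should break up much of that linkage, so this is unlikely to explain the whole set, although it could explain an individual hit. Clean control beads already argue against sticking to the support.

So we can reasonably claim a reproducible set of about eight candidate fibronectin-binding proteins in the β-1,6-glucanase wall extract of C. tropicalis pseudohyphae. It includes predicted adhesins and metabolic enzymes that plausibly moonlight at the surface, with malate synthase the one most in need of independent localisation. We would need purified-protein binding to establish direct interaction, intact-cell labelling to establish surface exposure, and blocking or deletion experiments to show a role in adhesion.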